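A hasty reader would take all the weight that polyamine-coated nanotubes lose in hot oxygen to be coating. After all, bare tubes survive the same heat. Yet coated tubes probably burn along with their polymer, making the estimate too large. Measuring nitrogen, which marks the polymer, gives a better figure.

In general, a bulk measurement overstates one component whenever others join in, even if they stay out of a control.

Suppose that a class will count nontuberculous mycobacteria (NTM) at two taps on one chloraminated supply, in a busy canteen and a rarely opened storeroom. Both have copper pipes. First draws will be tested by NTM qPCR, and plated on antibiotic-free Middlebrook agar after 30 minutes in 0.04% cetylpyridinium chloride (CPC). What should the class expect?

Once again, a harsh treatment is trusted to separate two things equally well in every sample.

| Role | Nanotubes | Water |
|---|---|---|
| Separation | Heat | CPC |
| Total | Weight lost | Colonies |
| Unwanted contribution | Tube carbon | Surviving competitors |
| False reassurance | Bare tubes | Success at a clean tap |
| Specific measurement | Nitrogen | Colony identification |

If stagnation has built up the storeroom's bacteria, expect its count to be both higher and more inflated. CPC only reduces competitors, so such samples may yield under 10% confirmed NTM, versus 75% or more from low-background taps. High qPCR describes DNA in the water and cannot confirm the colonies.

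Low use doesn't always cause failure, so measure heterotrophic plate counts. Roughly 4,000 CFU/mL is a warning and under 200 is encouraging, though neither is a validated threshold. Identify at least 10% of colonies, randomly chosen, by MALDI-TOF. For each tap, calculate adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analysed).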